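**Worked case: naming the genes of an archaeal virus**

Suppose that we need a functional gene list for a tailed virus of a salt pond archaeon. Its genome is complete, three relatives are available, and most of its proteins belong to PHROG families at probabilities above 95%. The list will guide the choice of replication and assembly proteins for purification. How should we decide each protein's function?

An archaeal virus might seem too remote for the database, but the strong matches answer that concern.

What remains is the step from membership to meaning. A family's description is a separate claim, untested by the match, and any flaw in it reaches all members alike. Our three relatives could therefore agree on a wrong name and send us to purify the wrong protein.

We do not know that any of these families is affected. In Kuttervirus, however, the September 2021 label "terminase small subunit" on phrog_800 is probably mistaken. A distant terminase pair already fills the role, its neighbours serve nucleotide metabolism, and it matches deoxynucleoside kinase structures.

We apply those three tests. We list duplicated single roles, search every profile against pdb70 (probability above 80%, E-value below 1e-3, adequate coverage), and read adjacent genes. We keep labels that fit and mark conflicts uncertain. Where all three point away from a label, we replace it even at 100% family probability, recording why and confirming that any essential role remains filled.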